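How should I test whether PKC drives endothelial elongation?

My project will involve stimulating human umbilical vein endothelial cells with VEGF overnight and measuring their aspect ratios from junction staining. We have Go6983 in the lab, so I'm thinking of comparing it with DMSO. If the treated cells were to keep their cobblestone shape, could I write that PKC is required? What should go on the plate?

Inhibitors aimed at the same kinase can give different answers in a shape assay, so a block by one of them is too little to establish a requirement. This is known in mouse IDG-SW3 bone cells, where Go6983 prevents the elongation caused by parathyroid hormone and the narrower PKC-zeta pseudosubstrate does not. Go6983 may be hitting something else there, or the pseudosubstrate may miss the isoform that matters. For your endothelial cells, spend the few extra wells on a second inhibitor from the outset.

Choosing it is the most important part. It should be chemically unrelated to Go6983 and cover the same PKC isoforms. Go6983 is a bisindolylmaleimide, so another member of that family, such as GF109203X, offers little independent evidence. A compound restricted to one isoform is also a poor partner, because a disagreement could simply reflect coverage. Before ordering, look up what else each drug inhibits at the concentration you intend to use, and avoid a pair with overlapping off-targets.

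On the plate, run a dose series of each compound separately, with and without VEGF, plus matched DMSO controls. The wells without VEGF will show whether either drug alters shape by itself.

Prepare matching wells for lysates and measure phosphorylation of a PKC substrate, such as MARCKS, soon after stimulation and again when you fix the cells. Both drugs have to keep it suppressed through the night. If either fails, adjust its dose or replenish it, and rerun.

Then compare the VEGF-induced gain in aspect ratio at doses that passed that check. If both compounds prevent the gain, write that PKC is required. If both leave it intact, turn to another pathway. If Go6983 alone prevents it, leave the PKC claim out and investigate that drug's other targets.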